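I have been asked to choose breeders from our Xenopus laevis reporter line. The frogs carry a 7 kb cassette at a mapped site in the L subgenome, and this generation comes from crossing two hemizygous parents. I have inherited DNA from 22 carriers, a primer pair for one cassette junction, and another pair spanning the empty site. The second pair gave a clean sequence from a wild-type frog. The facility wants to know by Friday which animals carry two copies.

Above all, I need to sequence the empty-site band from the carriers themselves. This frog is allotetraploid. In wild-type DNA, the perfectly matched L template can outcompete its S homeolog, so that clean read settles little. With both L copies too long to amplify, my primers may make a same-sized S product, and the very frogs I want would look hemizygous.

I will align L and S, mark the differences inside the amplicon, and compare each read with both, and with the genomic part of the junction product. L bases support one insertion copy. Consistent S bases mean probably two.

If S turns up, I will redesign with more 3' mismatches to it, check that suspected homozygotes lose the band while hemizygous siblings keep it, and save one homozygote's DNA as a negative control.

About a third of carriers should be homozygous. If all 22 read as L, chance is a poor explanation, and I should question the insertion. I would test both junctions and favor another line, treating a lethal deletion or rearrangement as possible but unproven.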